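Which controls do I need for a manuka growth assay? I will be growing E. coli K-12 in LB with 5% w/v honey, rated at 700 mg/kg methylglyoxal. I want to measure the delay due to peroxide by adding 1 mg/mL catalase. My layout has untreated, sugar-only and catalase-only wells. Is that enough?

You also need 35 mg/L methylglyoxal (MGO), replicated with and without catalase. At your dose, catalase usually trims reagent MGO's delay in broth, which catalase-only wells cannot reveal. It is unsettled whether this happens in honey itself, but your peroxide figure could come out too high.

Take the hours catalase removes from the honey delay as an upper estimate. If MGO wells show rescue beyond scatter, subtract their recovered hours for a lower estimate, floored at zero. That range is an unproven first correction, so report the MGO rescue alongside it.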